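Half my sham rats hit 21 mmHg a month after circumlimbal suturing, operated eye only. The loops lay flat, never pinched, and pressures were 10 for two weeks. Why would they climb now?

My best bet is that the loops have tightened since surgery. A loop that lies flat without pinching can leave pressure normal at first, then push it to 20 mmHg or more by three to five weeks, probably by compressing the outflow veins.

The causes I'd consider, in order, are these:

1. The loops were too snug for shams. Look for a groove under the suture and engorged vessels. Why they tighten is unclear, but it also happens in fully grown eyes, so older rats won't solve it. Next time, tie them very loosely, with visible gaps above the conjunctiva after the final throw, and redo any that lie flat. Sliding a forceps tip underneath isn't enough, since snug loops allow that too. There's no established gap size, so photograph pilot eyes, follow them for at least five weeks and copy those that stay normal.

2. Scarring or inflammation has taken up the slack. Look for buried thread, thickened conjunctiva or a granuloma at the knot. Shallow passes, small knots and short ends limit irritation. If you're still giving steroid drops, review those, since they can raise pressure themselves.

3. The readings are falsely high. An irritated eye gets squeezed during handling, and corneal changes can bias rebound tonometry. Check that the cornea is clear, alternate which eye you measure first, and avoid pulling the lids.

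First, repeat both eyes on two or three days, with the same operator, time of day and anaesthetic state. Then inspect the loops under the microscope, using the normal shams for comparison. If the rise holds, remove the loop from two or three affected eyes. A fall over the next few days to a week implicates the loop. If pressure stays high, suspect established scarring and have your vet check for uveitis or synechiae.

These eyes can't count as normotensive controls, even if they recover. Keep them in the record and report results with and without them. Measure every sham at least weekly to the endpoint, because the other half may follow.

Even very loose loops sometimes tighten, so allow spare animals and set an acceptance rule beforehand, such as at least 80% of readings below 20 mmHg. If it keeps happening in the next cohort, make the same conjunctival passes but leave the ring interrupted. That preserves the surgery and foreign material with nothing encircling the eye.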